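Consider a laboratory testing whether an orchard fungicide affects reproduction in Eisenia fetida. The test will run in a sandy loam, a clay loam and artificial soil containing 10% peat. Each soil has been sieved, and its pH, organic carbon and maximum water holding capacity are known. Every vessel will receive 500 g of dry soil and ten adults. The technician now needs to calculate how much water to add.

Wetting everything to half its capacity could make drought look like poor soil quality. Fine pores grip water, so the customary 40–60% suits artificial soil but can leave fine soils near −1,600 hPa, where breeding may stop.

Equalize matric potential instead. Measure each soil's retention curve and read its volumetric water content at the suction of artificial soil at 55% of capacity, about −40 hPa (pF 1.6). Multiply by water density over dry bulk density, then by dry mass, and subtract the water already present. Natural soils may need 65–80% of capacity. This target rests on few soils, so compare control reproduction.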